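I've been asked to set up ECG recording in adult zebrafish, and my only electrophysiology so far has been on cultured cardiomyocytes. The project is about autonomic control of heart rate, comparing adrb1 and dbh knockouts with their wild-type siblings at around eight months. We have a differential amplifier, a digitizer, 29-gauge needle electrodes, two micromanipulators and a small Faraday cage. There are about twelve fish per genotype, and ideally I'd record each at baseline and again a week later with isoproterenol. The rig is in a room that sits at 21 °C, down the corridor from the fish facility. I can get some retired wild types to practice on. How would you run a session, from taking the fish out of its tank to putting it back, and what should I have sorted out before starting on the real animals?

Sort out anesthesia first, because tricaine at the usual 160 mg/L often kills adult dbh knockouts. They survive 80 mg/L for a fin clip, so use that when genotyping too. For ECG it is only a starting point, since longer exposures and intermediate doses aren't known to be safe.

I'd run short, temperature-controlled recordings with the same anesthesia for every genotype, since both 21 °C and tricaine slow the heart and could swamp your genotype effect. Keep the holding tank, solutions and platform at 28 °C, measured beside the fish, using circulating water to limit electrical noise.

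Let fish settle in the room for an hour. Anesthetize one at a time in 80 mg/L tricaine buffered to pH 7, just until unresponsive, allowing for slower induction, then place it belly up in a slit in a wet sponge. Perfuse the mouth with aerated water containing no more than 80 mg/L at a few mL per minute. Insert two electrodes about 1 mm deep along the midline, one over the heart and one a few millimeters behind, with the ground near the vent.

Start with a gain of 1,000, a 1 to 500 Hz bandpass and 2 kHz sampling. Adjust until P waves and QRS complexes are clear, blotting the chest if the signal is small. Record for two minutes at a fixed time after induction. Recover the fish in warm, aerated water, flushing the gills if breathing is slow, and house it individually to preserve its identity. Recheck it that evening and the next morning.

At the second session, record a fresh baseline before isoproterenol. Try 10 µM in the perfusate for five to ten minutes, made fresh and protected from light. Expect a blunted response in adrb1 mutants and a preserved or enhanced one in dbh mutants.

Use the practice fish to check that the dose keeps them unresponsive, measure drift with vehicle alone, and get repeatable rates and reliable survival a week apart. They won't establish safety for the knockouts, so pilot one or two spares of each through the longer session with an agreed stopping rule. If fish stay responsive, let them recover and agree on an alternative with your vet instead of raising the dose. Low-dose tricaine combined with isoflurane is an established option to include in your animal protocol, but needs its own pilot in dbh mutants. Finally, interleave coded genotypes, balance the sexes and record at the same time of day.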